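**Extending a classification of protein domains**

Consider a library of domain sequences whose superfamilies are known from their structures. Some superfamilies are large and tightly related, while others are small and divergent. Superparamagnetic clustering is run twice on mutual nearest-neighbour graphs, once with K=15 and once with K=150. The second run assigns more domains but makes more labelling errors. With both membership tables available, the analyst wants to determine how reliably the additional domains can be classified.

Dividing the extra errors by the extra domains assumes that earlier assignments stayed intact. Yet raising K also adds links to established clusters, probably blurring their boundaries. They can produce most of the increase while newcomers are mostly correct.

Separate domains clustered in both runs (shared), only the second (gained) and only the first (lost). Counting false positive and false negative labels as errors, calculate:

Error change = change among shared + errors among gained − former errors among lost.

Judge the newcomers from the gained group alone. The balance between these terms has not been widely measured, so establish it for each dataset.

If shared domains deteriorate, increase K in stages. Scan temperature at K=2 and freeze every cluster that melts without dividing into subclusters of three or more. Replace each with the member whose summed distance to the others is least. Cluster these representatives with the unassigned domains at K=6, repeating at 20, 64 and all neighbours. Score representatives by their earliest placement, and stop when additions become too inaccurate. Freezing also retains early mistakes.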